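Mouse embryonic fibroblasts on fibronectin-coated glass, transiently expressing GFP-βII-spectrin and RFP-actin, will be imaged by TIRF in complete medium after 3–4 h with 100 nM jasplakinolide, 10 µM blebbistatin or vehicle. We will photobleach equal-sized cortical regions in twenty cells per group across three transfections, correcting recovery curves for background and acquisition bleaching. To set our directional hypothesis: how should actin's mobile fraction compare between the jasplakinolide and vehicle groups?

Actin fluorescence recovers through two main processes: monomers diffuse rapidly into the bleached region, and filaments replace their bleached subunits more slowly. Jasplakinolide binds filaments, slows subunit loss and promotes polymerization. It therefore shrinks the diffusible pool and keeps bleached subunits in place for longer, and both effects reduce recovery within a fixed recording window.

I did consider whether 3–4 hours of exposure could leave you measuring dying cells. Jasplakinolide can cause actin aggregates, retraction and eventually apoptosis, especially at higher doses or over longer periods. To account for your result, though, damage would have to affect a large share of the cells still spread well enough for TIRF. At 100 nM for a few hours in complete medium, I would expect some reorganization in mostly viable cells. Exclude rounded, blebbing or detaching cells by the same criteria in every group, and place your regions away from obvious aggregates.

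The other possible concern is blebbistatin, which is inactivated and becomes phototoxic under the blue light used for GFP, particularly at bleaching intensity. That could matter for that arm, where a photostable analogue would help, but the drug is absent from both groups you are asking about, so it cannot change this comparison.

Your hypothesis should be that actin's mobile fraction is lower with jasplakinolide than with vehicle, with a correspondingly larger immobile fraction. Recovery of the filament component will probably be slower too, although the fitted half-time is a less dependable guide, since the remaining recovery may be dominated by fast diffusion. Use the same recording duration in both groups, long enough for vehicle cells to plateau, because immobile here means not exchanged within that time.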